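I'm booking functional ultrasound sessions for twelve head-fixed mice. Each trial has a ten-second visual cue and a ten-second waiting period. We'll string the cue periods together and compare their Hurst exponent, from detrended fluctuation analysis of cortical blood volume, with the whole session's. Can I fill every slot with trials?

Your schedule depends on a comparison between edited and unedited recordings. Measures of temporal correlation can change through editing alone, leaving you unable to assign a difference to biology.

In task BOLD, joining short, phase-locked pieces generally raises the exponent to near that of similarly cut rest, for reasons still uncertain. Ultrasound also follows haemodynamics, so I'd suspect a rise that you could mistake for a cue effect.

Reserve time for rest in every slot: ten minutes would match sixty cue periods. Cut it into ten-second pieces and shuffle them, and assemble the cue and waiting periods separately in trial order, with equal total lengths. In your first mice, compare exponents before and after cutting to see whether the shift occurs. Then test cue against waiting and segmented rest, one region at a time, over small scales where all three plots are straight.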